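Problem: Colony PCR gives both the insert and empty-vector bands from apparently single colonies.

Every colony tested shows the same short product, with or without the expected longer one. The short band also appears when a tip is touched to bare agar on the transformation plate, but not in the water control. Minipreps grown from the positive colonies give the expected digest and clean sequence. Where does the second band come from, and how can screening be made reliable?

The short band almost certainly comes from DNA left on the agar by the transformation mix. Spreading the cells also spreads unincorporated vector and ligation products, which your tip collects along with the colony. The bare agar result shows this, the blank water control clears the reagents, and the minipreps show that your positive clones are sound. Even traces give a visible band because short products amplify so efficiently.

To make screening reliable, I'd do the following.

1. Patch or streak candidates onto a fresh selective plate and test the new growth. Alternatively, grow each in 100 to 200 µL of selective broth for a few hours and use 1 µL. Both dilute the free DNA, though restreaking does it best.
2. If you need an answer the same day, touch only the top of a well-separated colony, disperse it in 50 µL of water, and use 1 µL in a 20 µL reaction.
3. Run about 25 cycles, with enough extension time for the long product, roughly one minute per kb with Taq. Plasmid from a colony is abundant enough to appear before trace background does.
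4. Pair a vector primer with an insert primer, so empty vector gives no product and you also learn the orientation. Ligated DNA on the agar can still amplify, so keep the other precautions. Avoid two insert primers, which readily detect leftover insert.
5. Include bare agar, empty vector and a confirmed clone as controls. Plating less of the transformation, or pelleting the cells and resuspending them in fresh medium first, also lowers the background.

If an occasional clone still gives both bands after restreaking, it may carry two plasmids. Pick another, or retransform a highly diluted miniprep. For just a handful of candidates, going straight to minipreps and digests is often easiest. The clones you've already sequenced are ready to use.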